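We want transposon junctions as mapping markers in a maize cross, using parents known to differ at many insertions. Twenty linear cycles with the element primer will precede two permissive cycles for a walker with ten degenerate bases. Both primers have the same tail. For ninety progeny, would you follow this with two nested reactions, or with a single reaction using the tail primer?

Too little polymorphism is the usual fear in mapping, but your parents already differ at many insertions. The choice turns instead on an unequal requirement: signal needs one chance encounter, and noise needs two. When encounters are infrequent, double successes become disproportionately uncommon.

Here the encounter is productive walker binding, needed once on a pre-copied flank and twice on unrelated DNA. Treating every pair of walker sites as a likely product inflates the expected noise, and would cost you ninety extra reactions per walker.

Choose the single tail reaction. With so brief a permissive phase, expect its discrete bands to be junctions, probably thanks to that unequal requirement. Dilute round one 25-fold into 0.4 µM tail primer and run about 26 two-step cycles at 72°C. Begin with the parents and their hybrid. The hybrid should show both parents' bands, and reamplified single-primer controls should show faint smears at most. If the walker control gives bands, use one permissive cycle, then keep that number fixed across the progeny.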